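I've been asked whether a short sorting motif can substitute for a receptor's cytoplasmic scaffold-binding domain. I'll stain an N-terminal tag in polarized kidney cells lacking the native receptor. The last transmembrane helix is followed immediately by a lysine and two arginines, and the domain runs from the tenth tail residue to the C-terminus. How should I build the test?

Hitching a ride on native receptor is the familiar concern, but these cells have none.

I am deleting near a structural junction, where one edit can disable two things and confuse the blame. In a bacterial kinase, replacing tyrosines to prevent phosphorylation probably breaks a subunit contact as well. The equivalent here would be losing the basic residues that probably anchor the helix, which can strand a protein in the endoplasmic reticulum and make its motif look dead.

But that needs a cut which removes them, and this domain starts well beyond all three. An ordinary deletion leaves the junction native.

I'll cut after tail residue nine, build versions with and without the motif, and compare their distributions with the full-length receptor's.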